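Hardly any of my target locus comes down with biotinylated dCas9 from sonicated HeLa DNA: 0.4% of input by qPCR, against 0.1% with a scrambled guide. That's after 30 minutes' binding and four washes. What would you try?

My first bet is too little active RNP binding the target. Fourfold over scrambled suggests some specific capture, but recovery is the main problem, so I wouldn't wash harder yet.

Run one diagnostic pull-down on a target amplicon, alone and spiked into your HeLa DNA, and qPCR the input, unbound fraction, washes and beads. Failure with amplicon alone points to the RNP or beads. Failure only in HeLa DNA points to competition, while good spike recovery in both points to your sheared locus.

- If target stays unbound, check the guide by cutting the amplicon with active Cas9, and the dCas9 by gel shift. Preload dCas9 with a twofold excess of guide for 10 minutes, then try 20 and 100 nM RNP with 1 µg of DNA for one to two hours at 37 °C. Use 20 mM HEPES at pH 7.5, 100 mM KCl, 5 mM magnesium chloride and 0.05% Tween 20.
- If it shifts but isn't captured, suspect saturated beads, free biotin or poor labelling. Check that the beads deplete the protein, desalt it if needed, and provide severalfold excess bead capacity.
- If HeLa DNA suppresses spike recovery, try it at 0.01, 0.05 and 0.2 mg/mL with RNP and spike fixed. Concentrated sheared DNA can tie up Cas9 and cap the yield, so longer binding may not help. Use your sonicated prep, since the same mass of plasmid can compete far less.
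- If only the genomic target fails, sonication may be separating the guide site from your qPCR amplicon. Keep them within about 100 to 200 bp, shear to 1 to 3 kb, and check for a HeLa variant at the site.
- If target appears in the washes, use three brief ones in binding buffer. Properly bound dCas9 is very stable, so this is less likely.
- If target remains on the beads, elute with proteinase K and 0.2% SDS at 55 °C for 30 minutes, then clean up before qPCR.

I'd also pool three or four non-overlapping guides near the amplicon, which covers for a weak one. Block the beads with BSA, and change tubes at the last wash to lower background. Keep salmon sperm DNA out of the binding reaction, where it would add more sheared competitor. If recovery stays around 1% and you can accept denatured DNA, switch to biotinylated hybridisation probes.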